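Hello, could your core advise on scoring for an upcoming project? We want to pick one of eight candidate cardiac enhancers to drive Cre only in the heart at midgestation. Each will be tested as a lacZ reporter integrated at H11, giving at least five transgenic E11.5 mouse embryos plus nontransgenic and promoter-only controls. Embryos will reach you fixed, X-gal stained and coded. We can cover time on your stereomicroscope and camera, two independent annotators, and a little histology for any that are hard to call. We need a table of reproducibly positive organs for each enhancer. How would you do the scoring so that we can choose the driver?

Integration at H11 removes most position effects, five embryos per enhancer allow a reasonable judgement of reproducibility, and your controls will reveal endogenous staining and promoter activity. Coded whole mounts should therefore identify which candidates work in the heart, which is prominent and easy to see at E11.5.

Choosing a heart-only driver also depends on trusting the negative entries in the table. A fixed embryo at this age is only partly translucent, and weak or small domains in foregut, lung buds or other deep tissues can be hidden, particularly behind an intensely blue heart. Both annotators could confidently call such an embryo heart-specific, because they share the same obstructed view. Reserving histology for hard calls would then leave the apparent winner unexamined inside. Even modest expression elsewhere matters with Cre, since recombination is permanent. For the same reason, an E11.5 reporter cannot exclude earlier transient activity, so this screen selects a candidate without proving the eventual line's specificity.

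We would photograph every embryo in standard views and have both annotators independently score a fixed organ list against the controls. An organ would count as reproducibly positive when stained in a majority of transgenic embryos, with less frequent staining also recorded. Candidates would be ranked by consistent cardiac signal and lack of signal elsewhere, with deep organs marked as unverified until sectioned. Enhancers with obvious reproducible staining outside the heart need no further work.

We would then spend the histology budget on the cleanest-looking candidate, taking spaced sections through two or three whole embryos alongside a promoter-only control. If those show reproducible extracardiac staining above the control, drop it and section the next candidate. If staining is confined to the heart, choose that enhancer for the Cre driver.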